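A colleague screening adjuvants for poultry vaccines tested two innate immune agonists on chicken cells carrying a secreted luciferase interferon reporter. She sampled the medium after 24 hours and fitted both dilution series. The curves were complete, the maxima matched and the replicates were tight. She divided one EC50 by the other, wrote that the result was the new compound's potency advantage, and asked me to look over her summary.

Her arithmetic is right, but her claim holds only at 24 hours. Luciferase builds up in the medium, and a slow agonist can go on gaining apparent potency after a quick one has almost stopped. Another sampling time might change the advantage tenfold or more, and good fits would give no warning.

I would ask her to repeat both full curves at 8 and 24 hours under matched conditions, leaving room for a 100-fold shift and confirming both early plateaus. She should calculate S = EC50(8 h)/EC50(24 h) for each compound, then test whether log(S_A/S_B) differs from zero across independent experiments. Similar shifts justify one ratio for that window. Unequal shifts call for further time points and a separate ratio labeled with each.

Before interpreting the gap, she should also follow an upstream phosphorylation marker for several hours, giving each agonist at its own EC80 and noting when that dose was defined. Evidence for large drifts is narrow, so only these measurements will tell her whether her chicken cells show one.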